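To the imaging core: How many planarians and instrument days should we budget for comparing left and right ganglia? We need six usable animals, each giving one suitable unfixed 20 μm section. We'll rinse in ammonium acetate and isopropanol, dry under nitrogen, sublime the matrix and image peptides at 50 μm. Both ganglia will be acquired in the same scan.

Drift between days won't trouble you, since each animal's two sides share a scan.

Your numbers depend more on how many fragile specimens survive being wetted and dried. Evaporation can split soft, porous material, probably because the retreating liquid pulls its walls inward. A split through one ganglion would lower that side's signal and imitate asymmetry, and with one section per worm, rejecting it costs an animal.

Please change the drying before fixing a budget. Rinsed planarian sections crack under nitrogen or in a desiccator, and it matters at your pixel size. Supercritical CO₂ minimizes this while preserving localized neuropeptide signal. Book the critical point dryer for the day you rinse, so that sections enter it still wet with isopropanol. Allow for filling, a 4 min liquid CO₂ purge, 4 min above 1200 psi and 31 °C, and a slow, warm bleed. There is no established yield, so photograph a pilot batch before and after, and divide six by the fraction with both ganglia intact to estimate your animals and scans.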